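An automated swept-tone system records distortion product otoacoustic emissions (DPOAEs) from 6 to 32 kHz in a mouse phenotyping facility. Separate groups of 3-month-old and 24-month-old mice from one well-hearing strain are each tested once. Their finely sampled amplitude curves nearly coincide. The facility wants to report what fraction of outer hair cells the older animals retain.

The microphone records summed output from surviving cells, possibly including more basal ones. Different populations can therefore yield similar amplitudes, however fine the sweep. Nearly youthful emissions can accompany local losses of half to three quarters, especially toward the low-frequency apex. That range rests on one strain, so measure your own.

Old density equals starting density times the surviving fraction. Young mice of the same strain estimate starting density, giving:

Percent survival = 100 × old density / mean young density.

Obtain both densities by counting outer hair cells in stained whole mounts at matching places from apex to base.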